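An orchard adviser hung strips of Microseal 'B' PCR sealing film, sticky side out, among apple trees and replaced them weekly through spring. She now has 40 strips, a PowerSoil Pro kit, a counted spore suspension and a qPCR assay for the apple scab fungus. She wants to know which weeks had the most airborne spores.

**1. How should she get DNA from the strips?**

She should bead-beat the film itself. She folds a 3 × 1 cm piece loosely, with only its edges touching, into a bead tube with 800 µL of lysis buffer. She runs two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each set. She then completes the kit, eluting in about 36 µL.

**2. Why not soak the spores off first?**

Soaking in acetone or ethanol and extracting the dried residue can lose the entire qPCR signal, making a heavy week look empty. The reason is unknown. Beaten film yields roughly as much DNA as directly pipetted spores, provided the adhesive stays intact, as hers should.

**3. How can she confirm this for apple scab?**

The evidence covers few species, so she should dry tenfold spore dilutions onto film overnight. She extracts these beside identical aliquots without film, unused film and reagent blanks. Film copies divided by no-film copies should be near one, and the tubes should contain no glue clumps.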